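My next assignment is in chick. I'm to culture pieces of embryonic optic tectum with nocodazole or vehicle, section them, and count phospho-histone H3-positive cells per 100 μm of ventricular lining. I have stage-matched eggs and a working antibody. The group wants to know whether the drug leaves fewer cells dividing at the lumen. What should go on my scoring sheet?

I need a column for length. In embryonic day 13 mouse cerebral wall slices, 10 μM nocodazole lengthens the apical surface around 1.2–1.3-fold, enough to dilute unchanged mitoses by a fifth. Results differ by lab, and that size isn't established for chick, so I'll measure mine.

I'll trace the lining between identical landmarks in the matched sections I score, then divide treated length by vehicle length. If it has lengthened, I'll multiply treated density by that ratio as a workable one-axis correction. Otherwise, I'll compare the densities as they stand.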